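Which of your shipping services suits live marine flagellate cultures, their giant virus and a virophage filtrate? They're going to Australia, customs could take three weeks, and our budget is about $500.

I'm an AI assistant and don't run a shipping service, but on $500 I'd use FedEx or DHL express, with clearance arranged beforehand. Specialist couriers such as World Courier can maintain temperature during a hold, but usually cost well over your budget.

1. Have the recipient confirm the conditions in BICON, Australia's biosecurity import database, and obtain any permit before you ship. It should cover the flagellate, its food bacteria, both viruses and the medium. Permit fees are extra, and approval can take weeks or months.

2. Confirm that the carrier accepts the material. Unmodified cultures that don't infect humans or animals generally aren't dangerous goods, but get your biosafety office's classification.

3. Send duplicate 10 to 15 ml host cultures in half-full tubes, lightly fed so the bacteria don't exhaust the oxygen. Avoid cereal grains, which complicate quarantine.

4. Add duplicate 1 to 2 ml tubes of each virus, bagged separately from the host. Use leakproof triple packaging with absorbent, insulation and gel packs at 15 to 20 °C. Dry ice would kill the host and be gone within days.

5. Ship on a Monday, outside the Australian summer, with the permit, declaration and invoice attached.

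Keep backups until everything has grown on arrival. If three weeks still looks likely, send the viruses chilled and source the host separately from a culture collection. If the virophage is mavirus-like, freezing may inactivate it and its shelf life is uncertain, so send fresh filtrate and have it amplified on arrival. A host clone carrying it integrated, if you have one, is a useful backup to include on the permit, since the recipient can induce it with the giant virus.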